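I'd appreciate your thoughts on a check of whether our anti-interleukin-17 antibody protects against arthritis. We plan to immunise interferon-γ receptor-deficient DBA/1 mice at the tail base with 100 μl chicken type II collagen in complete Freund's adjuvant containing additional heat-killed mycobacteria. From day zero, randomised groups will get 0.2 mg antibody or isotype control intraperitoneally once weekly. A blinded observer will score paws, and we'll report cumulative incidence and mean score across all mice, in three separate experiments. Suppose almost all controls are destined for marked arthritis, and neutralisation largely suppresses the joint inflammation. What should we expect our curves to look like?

Let's start with the controls. Without interferon-γ signalling, we lose a brake on interleukin-17 responses and on the myeloid expansion driven by mycobacteria. We therefore expect early, severe, neutrophil-rich arthritis, even without a boost.

Could weekly dosing leave gaps? We're giving roughly 10 mg/kg of an IgG that typically has a half-life of several days to a week, starting before disease develops. Anti-antibody responses could shorten exposure, but substantial breakthrough would contradict the suppression we're assuming.

Could our readouts hide protection? Cumulative incidence counts even one briefly swollen digit permanently, so it can separate less than severity does. However, most treated mice would have to cross that threshold to erase the difference, which is unlikely with strong suppression. Averaging across all mice retains the protected animals' zeros, and we should carry forward scores for any mice euthanised for severe disease.

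So we expect both groups near zero for roughly two weeks. Control incidence should then climb through weeks three to five towards 90–100%, with mean score rising behind it to a high plateau. Treated incidence should stay low, with perhaps a few late, mild cases, and mean score should remain near baseline while dosing continues. That pattern across the three experiments would support preventive protection in this model.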